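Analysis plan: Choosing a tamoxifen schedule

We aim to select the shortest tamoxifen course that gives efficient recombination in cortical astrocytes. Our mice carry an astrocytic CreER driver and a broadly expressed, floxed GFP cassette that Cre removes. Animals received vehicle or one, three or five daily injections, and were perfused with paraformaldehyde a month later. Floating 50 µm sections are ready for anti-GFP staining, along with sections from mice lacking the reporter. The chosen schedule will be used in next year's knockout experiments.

We will first establish that GFP is detectable in astrocytes from vehicle animals. After aldehyde fixation, expressing astrocytes can stain faintly beside bright neurons, probably through epitope masking. Simply scoring dark astrocytes as recombined could therefore make an inadequate schedule look effective.

Adjacent sections from every group, including reporter-negative mice, will be assigned to heating or no heating. Before blocking, the heated set will spend 15 minutes at 80°C in 0.1 M Tris, pH 8.0, containing 50 mM glycine, then be cooled and rinsed. Both sets will be stained for GFP and SOX9 and imaged identically, with thresholds from matching reporter-negative tissue.

For each animal, F will be the number of GFP/SOX9 double-positive cells divided by all SOX9-positive cells. If heating raises F in vehicle animals, preserves morphology and SOX9 staining, and leaves negatives blank, all estimates will use heated sections. Support for heating is only qualitative, so we will drop it if it adds nothing.

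Only then will we rank schedules by efficiency, calculated as 1 − F(tamoxifen)/F(vehicle), using group means.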